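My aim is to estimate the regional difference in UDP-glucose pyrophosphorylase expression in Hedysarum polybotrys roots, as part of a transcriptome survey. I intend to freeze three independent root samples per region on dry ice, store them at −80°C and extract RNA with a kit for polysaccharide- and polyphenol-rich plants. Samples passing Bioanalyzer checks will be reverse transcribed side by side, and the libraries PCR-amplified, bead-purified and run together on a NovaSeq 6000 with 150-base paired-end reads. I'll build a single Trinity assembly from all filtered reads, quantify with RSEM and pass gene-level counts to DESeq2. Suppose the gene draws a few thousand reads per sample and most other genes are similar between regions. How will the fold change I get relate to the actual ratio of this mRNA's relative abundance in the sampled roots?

A fold change compares a gene with itself, so what matters is whether any step treats this transcript differently in the two regions. Reverse transcription and PCR do favour some sequences over others, depending on length, GC content and structure. However, this mRNA has essentially the same sequence in both regions, and your libraries are prepared and sequenced together. If it is recovered at, say, 70% of the average efficiency, that factor appears on both sides of the ratio and cancels. Checking RNA integrity also guards against one region's samples being more degraded.

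You might wonder whether assembling without a genome could create a false difference. That would require reads from one region to be lost or assigned elsewhere much more often than reads from the other. Your single assembly represents both regions, and a transcript this well covered should assemble readily. RSEM may be uncertain about which isoform a read came from, but summing to gene level removes most of that ambiguity. Nothing here suggests the substantial sequence divergence needed to upset the comparison.

DESeq2's normalisation relies on most genes being unchanged, which holds in your case, so differences in library depth will be corrected properly. At a few thousand reads, counting noise is roughly 2% per sample. Variation among roots will almost certainly be larger, and with three samples per region it will set the width of your confidence interval.

Your fold change should therefore be an approximately unbiased estimate of the actual ratio of relative abundance in the sampled roots. A true twofold difference should come out near twofold, or a log2 fold change near 1, within the uncertainty of your replicates.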